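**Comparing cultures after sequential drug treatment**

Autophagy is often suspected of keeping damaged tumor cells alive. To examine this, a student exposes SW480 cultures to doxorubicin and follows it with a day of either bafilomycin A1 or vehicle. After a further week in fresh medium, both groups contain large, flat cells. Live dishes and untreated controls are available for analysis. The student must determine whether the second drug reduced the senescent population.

Define senescence here without the customary β-galactosidase stain. Bafilomycin can suppress it for at least a week, making persistent cells appear to have vanished. Instead, count cells that incorporate no EdU over 24 hours and exceed the untreated 95th percentile for both size and p21. Use propidium iodide cytometry to add the proportion of single cells above 4C, a proxy that overlooks arrest at lower ploidy. Express both measures as fractions and as cells per dish. Evidence across cell lines is limited, so confirm that imaging and staining broadly agree after doxorubicin alone.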